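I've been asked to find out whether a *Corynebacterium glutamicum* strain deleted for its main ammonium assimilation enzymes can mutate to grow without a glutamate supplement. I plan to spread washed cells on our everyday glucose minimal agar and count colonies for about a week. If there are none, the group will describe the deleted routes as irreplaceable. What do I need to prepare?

I need plates with more ammonium. In *Bacillus subtilis* lacking glutamate synthase, about 10⁷ cells yield no suppressors at 25 mM ammonium sulphate, but do yield them at 134 mM, especially with 74 mM urea. One recipe could therefore make a replaceable pathway look irreplaceable. Neither the effect nor those amounts are established for *Corynebacterium*, but raised substrate is my starting point. I'll pour agar with several times our usual ammonium, check that the wild type tolerates it, and run the selection there before we describe anything as irreplaceable.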